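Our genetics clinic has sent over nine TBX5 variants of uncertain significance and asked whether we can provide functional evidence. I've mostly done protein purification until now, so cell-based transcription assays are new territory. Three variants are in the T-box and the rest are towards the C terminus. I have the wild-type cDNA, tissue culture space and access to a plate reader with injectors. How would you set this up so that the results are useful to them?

I'd run a dual-luciferase assay on the NPPA (ANF) promoter, a natural TBX5 target, calibrated with known variants. Calibration is what lets the clinic use it as ACMG PS3/BS3 evidence, so agree on the design with them first.

- Include wild type, empty vector and independently classified controls, such as pathogenic G80R and R237Q. ClinGen guidance calls for at least eleven pathogenic and benign controls in total for moderate evidence without formal statistical calibration.
- Transfect HEK293T cells in 96-well format with about 50 ng reporter, 5 ng Renilla and 5 to 25 ng TBX5 per well, titrated below saturation. Read in white plates at 24 to 48 hours.
- Test alone and with NKX2-5 or GATA4, since some variants mainly lose synergy.
- Run triplicate wells on three separate days, reporting percent of wild type with confidence intervals against cutoffs set from your controls.
- Check expression and nuclear localisation using an N-terminal tag.

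Your purification skills suit the three T-box variants, where gel shifts and thermal melts can explain a defect. Normal results for the C-terminal six are less reassuring, because the reporter may miss cardiac-specific functions. Retest borderline ones in a cardiac line such as HL-1.

Before cloning, run all nine through SpliceAI and flag any truncations, since cDNA assays miss splicing defects and nonsense-mediated decay.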